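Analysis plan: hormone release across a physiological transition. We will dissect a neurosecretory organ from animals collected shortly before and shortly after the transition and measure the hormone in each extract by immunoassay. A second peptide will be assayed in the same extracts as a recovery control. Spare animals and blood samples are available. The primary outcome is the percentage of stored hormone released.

The primary comparison will include only organs verified as anatomically complete. A hormone confined to a fragile region can be left behind in the animal while a widespread control is recovered almost normally. In crab pericardial organs, which tear readily around the molt, this can mimic about 95% depletion of ecdysis-triggering hormone with little change in crustacean cardioactive peptide.

We will first map both peptides by whole-mount double immunolabeling and accept the control only if it shares the hormone's location. Before extraction, each organ will be scored for intact hormone-rich regions. Exclusions will rest on anatomy alone and be reported by stage. Complete and deliberately trimmed organs from one stage will establish the size of the artifact.

Depletion will be calculated per intact organ as 1 − (content after / content before), with separate organs stained for retained but emptied terminals. Release will be tested in closely staged blood samples, with immunoreactivity checked against synthetic hormone by HPLC.

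If completeness cannot be established, we will report recovered amounts, name stage-dependent tissue loss as a possible explanation, and give no percentage.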